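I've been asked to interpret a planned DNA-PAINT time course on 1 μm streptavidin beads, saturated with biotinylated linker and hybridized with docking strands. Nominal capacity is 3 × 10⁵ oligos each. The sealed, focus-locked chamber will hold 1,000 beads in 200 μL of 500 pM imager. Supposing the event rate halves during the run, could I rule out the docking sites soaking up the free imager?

Defocusing would be most people's worry, but the lock handles that.

I would be using capacity as a site count, and what a packed surface holds can greatly exceed what a probe reaches. Such beads can show only hundreds of sites, perhaps because of crowding. That spoils any calculation needing the actual number.

Mine needs only a ceiling. At full capacity, the beads carry 3 × 10⁸ sites, while the chamber contains about 6 × 10¹⁰ imagers. Even with every site occupied, just 0.5% would leave solution. The shortfall may well occur, but it would only shrink that fraction.

So yes, I could rule out sequestration by docking sites, although that wouldn't identify the real cause. I'll use the nominal capacity and report the 0.5% as an upper limit.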